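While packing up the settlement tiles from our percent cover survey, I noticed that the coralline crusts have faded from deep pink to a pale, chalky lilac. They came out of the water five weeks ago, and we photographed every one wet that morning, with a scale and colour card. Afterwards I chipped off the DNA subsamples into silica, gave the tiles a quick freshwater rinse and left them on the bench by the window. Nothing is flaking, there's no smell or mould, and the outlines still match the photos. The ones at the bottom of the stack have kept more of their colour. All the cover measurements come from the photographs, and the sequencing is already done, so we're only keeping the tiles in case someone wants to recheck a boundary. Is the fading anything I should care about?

No, the fading doesn't matter for what you need. The pink comes mainly from phycoerythrin, a pigment that breaks down with drying and light, which is why the shaded tiles at the bottom kept more colour. The calcified crust stays in place, so the boundaries are still there to check, and your photographs and DNA samples were taken before any fading.

Carry on packing. Make sure the tiles are fully dry and labelled, put tissue or foam between them so the crusts don't rub, and box them somewhere dry and dark. Add a note of the matching photo filenames, so anyone rechecking a boundary can see the original colour alongside the tile.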